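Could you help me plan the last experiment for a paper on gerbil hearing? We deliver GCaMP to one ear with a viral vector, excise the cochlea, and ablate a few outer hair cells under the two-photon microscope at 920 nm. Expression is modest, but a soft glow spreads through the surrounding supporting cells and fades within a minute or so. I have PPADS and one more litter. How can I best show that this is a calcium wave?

The usual move is to block the glow with PPADS, but that cannot identify calcium. Damaged cochlear epithelium can brighten without indicator, and that signal also lasts about a minute and is reduced by PPADS. The evidence is limited and comes from mice, so test your gerbils directly.

Leave several littermates uninjected. Ablate their cochleas with matching age, turn, depth, power, gain and lesion size, before and during PPADS, using fresh sites. Compare background-subtracted ΔF = F − F₀. Claim calcium only if your response follows expressing cells and both its size and its reduction clearly exceed those in uninjected tissue.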